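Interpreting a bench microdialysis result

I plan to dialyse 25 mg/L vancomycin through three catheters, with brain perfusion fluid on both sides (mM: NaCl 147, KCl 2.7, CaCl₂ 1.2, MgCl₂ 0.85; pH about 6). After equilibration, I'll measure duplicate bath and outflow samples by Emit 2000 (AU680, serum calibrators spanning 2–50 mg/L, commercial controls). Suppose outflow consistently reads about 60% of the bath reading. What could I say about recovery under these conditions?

Emit was developed for serum and plasma, so I'm wondering what it needs from them that this fluid lacks. It relies on antibody competition and an enzyme rate, both sensitive to pH and ionic strength. This fluid has no protein and is mildly acidic, but it has serum-like salinity, is essentially unbuffered and is heavily diluted into buffered reagents. The reaction conditions should change little.

Some calibration bias could remain, but bath and outflow share a matrix, so a proportional error cancels in their ratio. Only an offset or curvature survives. At roughly 25 and 15 mg/L, both well within the calibrated range, even a 2 mg/L offset would put true recovery at about 57–63%. A much larger bias would probably show as a bath reading far from 25.

Without protein to coat surfaces, I also consider adsorption. Loss to the vessel is covered by measuring the bath itself, and steady outflow after equilibration argues against substantial continuing uptake by the tubing.

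I would report relative recovery of about 60% for these catheters at the flow rate, temperature and stirring used. That is an in vitro value, and recovery in brain tissue would need its own calibration.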